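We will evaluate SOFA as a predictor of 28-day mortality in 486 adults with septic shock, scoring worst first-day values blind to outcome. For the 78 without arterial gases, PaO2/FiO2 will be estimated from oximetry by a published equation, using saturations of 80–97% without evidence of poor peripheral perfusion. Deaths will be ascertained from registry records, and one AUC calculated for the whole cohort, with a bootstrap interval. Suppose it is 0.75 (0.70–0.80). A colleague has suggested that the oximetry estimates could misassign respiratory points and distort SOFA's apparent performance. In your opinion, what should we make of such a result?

Let's start with what the conversion needs. Such equations generally come from hospital patients, often ventilated, with paired blood gases and oximetry. They rely on a good pulse signal, a reasonably known inspired oxygen fraction, and saturations below the plateau of the dissociation curve. Septic shock could undermine the signal, but we have excluded evident poor perfusion, and our 97% ceiling avoids the flattest part of the curve. Acidosis, skin pigmentation and uncertain oxygen delivery will still put some patients in the wrong respiratory band.

How much could that matter? We are estimating one of six components in 78 of 486 patients, or 16%. Suppose, roughly, that a third of them are misassigned, usually by one point. We then have about 26 patients moving one point on a total score whose standard deviation is probably three or four. That changes the ordering only of death–survivor pairs whose scores were already tied or close.

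We might also worry that the error has a direction, since patients without gases may be less ill, and consistently underscoring them could flatter SOFA. Yet even shifting all 78 by a point would probably move the AUC by only about 0.01, against an interval extending 0.05 either way. Dropping them could introduce more bias by selecting a sicker cohort.

We should therefore take the result at face value: first-day SOFA shows moderate discrimination for 28-day mortality in this cohort, with an AUC of 0.75 (0.70–0.80). We should describe the oximetry substitution in the methods, but it is very unlikely to explain or materially distort that finding.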